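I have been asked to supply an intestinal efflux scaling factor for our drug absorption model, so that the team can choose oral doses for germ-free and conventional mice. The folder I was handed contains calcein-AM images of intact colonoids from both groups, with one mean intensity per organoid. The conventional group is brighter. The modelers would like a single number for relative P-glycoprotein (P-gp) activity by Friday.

Calcein intensity reflects how fast esterases generate the dye as well as how fast P-gp removes its precursor. Gut microbes can strongly induce carboxylesterases while also raising P-gp, so my brighter group could be the stronger pumpers. These colonoids also export into their own lumens, inside the measured area. A factor based on brightness could push the doses in the wrong direction.

I don't know that esterases explain these images, and the evidence for that mechanism is thin. I'll check esterase and P-gp expression in our cultures, along with initial lysate hydrolysis rates per unit protein, though I can't just divide by those rates.

For the factor, I need monolayers on inserts, separate for each mouse, with polarity and barriers verified. I'll measure digoxin transport both ways, with and without tariquidar, since digoxin needs no activation. Permeability is the linear transport rate divided by area and starting donor concentration. The inhibitor-sensitive excess of secretory over absorptive permeability is what the modelers should work from.

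On Friday I'll report the brightness difference and explain that it cannot supply their number.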